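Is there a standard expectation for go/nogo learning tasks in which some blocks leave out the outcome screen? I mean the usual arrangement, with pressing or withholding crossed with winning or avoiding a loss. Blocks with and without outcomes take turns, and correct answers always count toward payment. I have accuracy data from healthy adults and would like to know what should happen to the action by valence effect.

Expect it to grow, although intuition says it should fade. When outcomes disappear, people mostly cut back on presses to loss cues. This can lift measured Pavlovian bias by very roughly 40%, even with more answers correct overall. The size is not well established, so compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) for each kind of block and compare. See which of the four accuracies moved before offering an explanation. Participants might feel that their actions matter less, or they might be responding more carefully, and both fit a bigger interaction.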